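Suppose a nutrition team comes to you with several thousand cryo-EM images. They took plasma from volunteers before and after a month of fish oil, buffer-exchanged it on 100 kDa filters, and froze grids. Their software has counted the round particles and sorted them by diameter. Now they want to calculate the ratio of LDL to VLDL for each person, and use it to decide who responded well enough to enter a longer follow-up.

Before we divide, let's ask whether the numerator was measurable. You are looking through the whole ice layer at once. In undiluted plasma and 100 nm ice, about fourteen albumins overlap each LDL. The filter removes only some of those, and it keeps fibrinogen and immunoglobulins. VLDL survives that visual clutter, while LDL largely disappears into it. The ratio comes out too low, and a change in leftover protein could pass for a response.

So tell the team to select volunteers using NMR measurements on stored plasma. Would a 35 nm size exclusion column rescue the imaging instead? It would clean the pictures, but it also strips out much of the LDL you meant to count.

Their existing images still have value. Keep those with thin vitreous ice, describe the filled 30–80 nm VLDL and any occasional vesicles, check the software by hand, and call the 18–25 nm picks putative. Don't convert counts to concentrations, because particles stick to carbon.

And don't apply a correction factor. The evidence is only qualitative, though matched LDL spikes into buffer and retentate can reveal the masking.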